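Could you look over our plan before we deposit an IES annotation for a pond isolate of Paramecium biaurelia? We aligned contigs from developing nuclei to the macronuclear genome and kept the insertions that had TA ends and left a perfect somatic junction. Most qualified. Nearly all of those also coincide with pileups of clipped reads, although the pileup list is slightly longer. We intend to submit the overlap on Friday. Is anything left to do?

Test the discarded insertions and unmatched pileups as pairs of IESs before submitting. Neighbours separated by only a few bases align as one gap, and deleting it whole removes retained DNA, so your overlap loses both.

Recover or reassemble each germline segment. Find two close TAs at the somatic junction, then locate them, with an identical spacer of one base or more, inside that segment. Record two elements when both are TA-bounded, both reach about 26 bp, and their removal reproduces the macronuclear sequence exactly. The error rate is unknown, so verify the spacer and outer junctions in reads.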